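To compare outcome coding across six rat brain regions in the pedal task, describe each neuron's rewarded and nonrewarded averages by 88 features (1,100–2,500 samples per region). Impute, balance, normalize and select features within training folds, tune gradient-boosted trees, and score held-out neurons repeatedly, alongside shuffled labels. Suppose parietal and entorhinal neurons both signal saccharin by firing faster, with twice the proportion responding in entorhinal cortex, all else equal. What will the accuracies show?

I start with what the classifier sees: one neuron's average, which it must label rewarded or nonrewarded. A nonresponsive neuron gives two essentially indistinguishable samples, so it scores 50%. If a fraction f responds and those neurons are classified with accuracy a, overall accuracy is roughly 0.5 + f(a − 0.5). With illustrative fractions of 15% and 30% and an a of 0.9, I get 56% and 62%. Both are far from the ceiling, and because responders all fire faster, there is a consistent rule to transfer to held-out neurons.

Could boosted trees simply suit one region better? That would matter if the regions used different codes, but here both use the same rate increase, which trees capture easily with threshold splits. To erase the gap, the algorithm would have to recover only half as much of each responder's signal in entorhinal cortex. With all else equal, I see no reason for that. If anything, having more responders makes the rule easier to learn.

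Next I wonder whether the data run out. There are about 550–1,250 neurons per region, so even 15% supplies roughly 80–190 responders, enough to learn a simple rule from 88 features. Sampling error in accuracy is roughly 1–1.5 percentage points per region, against my illustrative gap of six. The difference would become hard to resolve if only a few percent of neurons responded. Holding out whole neurons and preprocessing within training folds keeps leakage from inflating the scores.

I expect entorhinal accuracy to exceed parietal accuracy, with both above shuffled-label scores near 50%. The entorhinal margin above chance should be roughly twice as large, for example 62% versus 56%, with the exact values depending on how common and strong the responses are. That ranking would correctly reflect more widespread outcome signaling in entorhinal cortex.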